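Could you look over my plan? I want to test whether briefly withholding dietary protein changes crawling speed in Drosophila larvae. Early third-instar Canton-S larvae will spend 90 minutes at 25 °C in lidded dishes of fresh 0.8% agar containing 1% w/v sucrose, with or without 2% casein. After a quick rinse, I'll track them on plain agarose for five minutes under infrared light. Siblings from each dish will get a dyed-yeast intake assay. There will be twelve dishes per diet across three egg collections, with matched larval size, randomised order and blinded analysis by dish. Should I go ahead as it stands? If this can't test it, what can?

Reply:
The first thing I considered is whether your two diets remain what you intend for the whole exposure. Over many hours, microbes carried in on larvae could grow on sucrose agar and supply protein, and deprived larvae might start eating one another. Ninety minutes on fresh plates leaves little opportunity for either. The lids limit drying, and the larvae will consume only a tiny fraction of the sugar, so neither group should slide into dehydration or complete starvation.

The animals themselves are also developing. Protein withdrawal in the early third instar can delay growth and the approach to critical weight, which would eventually leave you comparing larvae of different sizes and stages. Your exposure is a small part of an instar lasting about two days, however, and wandering is still far off. With sizes matched and order randomised, developmental divergence is unlikely to explain a speed difference.

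Next is whether the treatment registers and then survives the transfer. Casein dissolves poorly and is less attractive than yeast, so the fed group could eat less protein than you expect. But soft, sweetened agar is readily ingested, particles included, and your sibling assay already asks whether the diets produce different appetites. A quick rinse and five minutes on agarose are short relative to the treatment, so the fed larvae should not become comparably deprived while you film them. Handling may briefly affect crawling, but both groups receive it equally.

Casein does add calories as well as amino acids. That would matter for a claim about a specific nutrient sensor, whereas you are asking what happens when protein is withheld, and losing its energy is part of that intervention. Sugar is available equally in both groups, and tracking on a common surface removes any direct effect of food texture on speed.

Go ahead as it stands. With twelve dishes per diet across three collections, analysed by dish, I am fairly confident you will get an interpretable test of this brief withdrawal.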